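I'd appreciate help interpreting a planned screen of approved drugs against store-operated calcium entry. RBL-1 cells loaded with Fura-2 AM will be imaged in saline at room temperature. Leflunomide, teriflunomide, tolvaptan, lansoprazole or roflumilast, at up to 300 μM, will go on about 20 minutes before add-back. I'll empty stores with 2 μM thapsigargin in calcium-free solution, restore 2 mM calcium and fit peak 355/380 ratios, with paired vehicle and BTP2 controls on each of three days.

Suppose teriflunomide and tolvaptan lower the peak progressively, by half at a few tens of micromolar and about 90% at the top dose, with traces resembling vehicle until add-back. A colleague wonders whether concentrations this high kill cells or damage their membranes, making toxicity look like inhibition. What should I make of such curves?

For toxicity to explain these curves, most cells at the top dose would have to be badly damaged within about 20 minutes, and your recordings would show it. Cells with leaky membranes lose Fura-2, and dying cells fail to hold resting calcium or retain their stores. A normal baseline followed by a normal thapsigargin transient means that the cells kept their dye and had full stores to release shortly before add-back.

The direction also argues against damage. Restoring 2 mM calcium outside a leaky cell would flood it and push the ratio up, whereas your peaks fall. Half-inhibition also comes at roughly a tenth of the top dose, so the effect doesn't depend on the extreme concentration.

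Provided vehicle and BTP2 behave as expected on all three days, I would read the curves as real, concentration-dependent inhibition of store-operated calcium entry by teriflunomide and tolvaptan, with IC50 values of a few tens of micromolar and about 90% inhibition at 300 μM.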